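C58/J mice rest cooler than the standard laboratory strain, so one might think that they need more warming to reach fever temperature. In fact, the standard chamber setting overheats them. Their hyperactivity is a possible, untested explanation.

Likewise, soil watered to the guideline percentage might seem right for earthworms. That percentage suits artificial soil, whereas natural soils lock more water in small pores and leave worms short. Neither setting is independent of what it was developed on.

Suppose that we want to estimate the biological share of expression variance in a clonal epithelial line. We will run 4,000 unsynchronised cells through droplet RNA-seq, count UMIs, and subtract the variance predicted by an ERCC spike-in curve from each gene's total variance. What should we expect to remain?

With spike-ins as our standard strain or artificial soil, genes inherit a noise estimate that may not suit them. Spike-ins can be much noisier, for reasons unknown, so the remainder may be too small or even negative. Endogenous technical noise can be nearly Poisson at a given depth, so calculate it directly.

1. Exclude spike-ins and total the remaining counts, N, in each of n cells.
2. From gene counts k, obtain M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).
3. Check that V is approximately M in homogeneous RNA droplets, since evidence across labs is mixed.
4. If so, report (V − M)/V as the share beyond counting noise, noting that it may include uneven lysis as well as biology.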